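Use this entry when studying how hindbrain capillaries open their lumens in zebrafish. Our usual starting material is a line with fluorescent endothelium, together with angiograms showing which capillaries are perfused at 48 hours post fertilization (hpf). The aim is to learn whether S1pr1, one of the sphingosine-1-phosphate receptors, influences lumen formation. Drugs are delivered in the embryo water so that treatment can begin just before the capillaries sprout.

1. List the receptors in the tissue, since any could explain a drug effect. These capillaries express s1pr1 and s1pr5a, with very little s1pr2 or s1pr3b.

2. Pick candidates by their activity in zebrafish, because mammalian labels can point to the wrong receptor. Begin with 100 µM TY52156, which is sold for S1PR3 but acts selectively on S1pr1 here. VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. JTE013 at 50 µM should resemble vehicle in S1pr2 rescue, although other timings or readouts might reveal activity.

3. Inject each receptor's mRNA separately at the one-cell stage to create defects with a known cause. Start with 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a. Adjust until the phenotype is reproducible, or rescue cannot be scored.

4. Expose every group to each antagonist or vehicle from 5.5 to 24 hpf. Include receptors the drug supposedly spares, because these reveal a misleading label.

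5. Compare the fractions affected, and accept a drug and dose that rescue S1pr1 alone. This is the deciding step. Lower doses may work, but test them, since dilution cannot be assumed to restore mammalian selectivity.

6. Treat from 29 to 48 hpf for the capillary experiment, and include a positive control, because neither TY52156 nor VPC23019 alone should alter these vessels. Inhibiting Wnt with 20 µM IWR-1 over that window leaves only about a quarter of capillaries perfused. Either antagonist, if active, should rescue lumen formation.

7. End treatment at 48 hpf, because VPC23019 given from 48 to 72 hpf causes brain bleeding.

8. Confirm the finding by transient CRISPR knockout, since the drug assignments rest on limited rescue evidence without binding measurements. Loss of s1pr1 should partly rescue the IWR-1 defect.

9. Report the receptors and doses tested, because your selectivity claim extends only to those, and only to zebrafish.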